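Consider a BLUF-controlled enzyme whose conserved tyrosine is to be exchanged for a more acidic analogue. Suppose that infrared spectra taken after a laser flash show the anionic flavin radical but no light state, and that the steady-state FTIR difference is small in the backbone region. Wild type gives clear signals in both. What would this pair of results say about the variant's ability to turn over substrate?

Write down what each measurement senses, using a simple two-state model.

A flash converts a fraction pφ, where p is the fraction excited and φ the light-state yield. Steady excitation at rate k, with light-state lifetime τ, instead gives an occupancy f = kφτ/(1 + kφτ). Thus pφ can be undetectable while f is appreciable.

Difference FTIR scales with f(light) − f(dark), so any shared population cancels.

Catalysis follows v = [E][f·a + (1 − f)·b], where a and b are the two states' turnover rates. Neither spectrum supplies a or b, so neither establishes that v is zero.

This shows what could be missed, without identifying what happens in any particular protein. Purified OaPAC cyclase with 2,3-difluorotyrosine at position 6 does combine such spectra with near-wild-type efficiency, for reasons still open. Elsewhere, that is a possibility to test.

A small flavin red shift under illumination is only suggestive, so measure v at saturating substrate for variant, wild type and blank, in darkness and continuous blue light. Conclude inactivity, to your detection limit, only if the variant matches the blank while wild type responds.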